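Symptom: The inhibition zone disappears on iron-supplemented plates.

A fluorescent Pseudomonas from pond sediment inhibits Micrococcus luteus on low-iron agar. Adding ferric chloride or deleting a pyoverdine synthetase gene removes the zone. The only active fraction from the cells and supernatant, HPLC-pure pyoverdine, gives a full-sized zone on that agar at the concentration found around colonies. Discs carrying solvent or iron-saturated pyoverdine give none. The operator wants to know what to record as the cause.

Diagnosis: Pyoverdine is the inhibitor, and the results support iron withholding as its mode of action. The plates are behaving as they should.

Such an assignment is doubtful when it rests only on a mutant and an iron supplement. Both shut down the pyoverdine pathway, and so both could remove some other antimicrobial that relies on it. Here, however, the activity purified with pyoverdine, and the pure compound gives the whole zone at the level that colonies supply. There is no unexplained inhibition to assign to a second product.

The blank solvent disc rules out the vehicle. The inactive iron-saturated disc is what you would expect if pyoverdine works by binding iron that the indicator needs, because a loaded molecule cannot take up more.

Action: Record pyoverdine-mediated inhibition, consistent with iron sequestration, for this indicator and agar. Include the tested concentration and the purity trace with the mutant result. Run routine assays on unsupplemented plates, keep an iron-supplemented plate as a control, and carry on with the project.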